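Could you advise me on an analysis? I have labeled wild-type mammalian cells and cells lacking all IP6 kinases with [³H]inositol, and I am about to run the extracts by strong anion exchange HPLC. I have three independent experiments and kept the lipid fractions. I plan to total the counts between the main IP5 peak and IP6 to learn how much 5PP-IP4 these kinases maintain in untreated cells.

Integrate that region as two separate peaks, located with standards. The earlier one, I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5, can rise after IP6K loss, masking a fall in the later 5PP-IP4 peak. Even without treatment, that later peak can drop strongly while leaving a co-eluting remnant, which you should report as unidentified. Normalize its counts to lipid counts and divide knockout by wild type within each experiment to obtain R. The IP6K-dependent share is 1 − R, assuming an unchanged remnant. This pattern comes from one cell line, so rely on your own R.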